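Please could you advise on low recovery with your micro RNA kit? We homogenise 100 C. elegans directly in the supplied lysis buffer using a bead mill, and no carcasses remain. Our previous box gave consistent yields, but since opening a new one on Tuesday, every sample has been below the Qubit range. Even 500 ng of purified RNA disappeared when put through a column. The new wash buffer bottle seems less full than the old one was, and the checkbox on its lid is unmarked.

Most likely, ethanol was never added to the new wash buffer. It is usually supplied as a concentrate, which would explain the low level and the unmarked lid. Without ethanol, the wash dissolves RNA off the membrane and carries it into the waste. Losing purified RNA too points to the column steps, so your homogenisation can stay as it is.

1. Check whether anyone has added ethanol, and compare the volume with the concentrate volume on the label. If it matches, add the stated amount of 96 to 100% ethanol, mix, then tick and date the lid. Check any other wash bottles too.
2. If you have already used much of the concentrate, measure what remains and scale the ethanol proportionally. If its history is uncertain, use a fresh bottle.
3. Before using more worms, put 500 ng of purified RNA through a column, including the usual lysis buffer and binding alcohol. Keep each flow-through, and measure both input and eluate with the Qubit RNA HS assay. You should recover most of it, and a normal input reading also clears the assay.
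4. If recovery is still poor, check the binding step. Omitted, old or wrongly diluted ethanol prevents binding, so make it fresh at the concentration in the manual. Retaining small RNAs generally requires more alcohol than the standard protocol.
5. If that fails, compare old and new columns using the same buffers, if you have any left. Precipitating the saved flow-throughs with glycogen will show where the RNA was lost. Send the supplier these results and the lot number to request a replacement.

Unfortunately, the RNA from the failed preparations is gone unless you kept the washes. Store any unprocessed lysates at −80 °C until the control works. If you need RNA sooner, TRIzol extraction followed by isopropanol precipitation with about 10 µg of glycogen works well for 100 worms.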